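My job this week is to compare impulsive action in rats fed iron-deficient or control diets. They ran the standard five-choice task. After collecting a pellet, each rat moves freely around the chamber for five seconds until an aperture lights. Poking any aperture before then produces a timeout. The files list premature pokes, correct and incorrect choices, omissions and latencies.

Would premature pokes leave out anything I could score? When animals must hold a position until the cue, they can withdraw and return, and those canceled responses deserve their own count. These rats move freely during the wait, so there is no hold to break and no such event to recover.

I will use the usual measure: premature responses divided by all trials, including premature, correct, incorrect and omitted ones, multiplied by 100. I will compare that percentage between diets and check omissions and latencies for motivational or motor differences.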